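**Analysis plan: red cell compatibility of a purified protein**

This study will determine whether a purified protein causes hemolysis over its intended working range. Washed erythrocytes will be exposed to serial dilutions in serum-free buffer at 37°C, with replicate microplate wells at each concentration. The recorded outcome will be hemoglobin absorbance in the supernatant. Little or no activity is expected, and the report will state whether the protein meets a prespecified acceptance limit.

**Reference condition.** Zero lysis will be defined by bovine serum albumin (BSA) in the sample buffer, matched by molarity at each dilution and additionally by mass if molecular weights differ greatly. Cells can lyse in protein-free buffer yet be stabilized by added protein, so subtracting buffer could erase real activity.

**Primary calculation.** Sample, BSA, buffer-only and total-lysis wells will share a plate and be sampled initially and at the endpoint. Percent hemolysis will equal 100 × (A_sample − A_BSA) / (A_total − A_BSA), where A is endpoint absorbance.

**Quality checks.** Because evidence on the size of the bias is limited, the buffer result and its difference from BSA will be reported. A marked rise in BSA wells during incubation will prompt a repeat with fresher cells, less incubation time or titrated BSA.

**Interpretation.** Acceptance will rest on the BSA-referenced value. Equality with buffer will not count as absence of hemolysis. Small positive values, which could reflect weaker protection, will require dose dependence and confirmation against another inert protein.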